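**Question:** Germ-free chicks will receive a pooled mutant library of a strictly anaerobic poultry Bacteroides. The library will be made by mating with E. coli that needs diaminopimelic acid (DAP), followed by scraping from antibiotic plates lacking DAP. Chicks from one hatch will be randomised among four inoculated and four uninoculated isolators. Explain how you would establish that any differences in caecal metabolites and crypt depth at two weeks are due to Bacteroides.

**Model answer:** Confounding by housing is the familiar objection, but randomisation across replicate isolators answers it.

The remaining weakness is that the treatment may contain a living tool from its own manufacture. Such a passenger goes to treated animals only, so replication cannot separate its effects from those of the intended organism. Because it can reproduce, a trace may be enough.

The possible passenger is the E. coli donor, which usually resists the selecting antibiotic. It can survive DAP-free selection and appear in germ-free mice, possibly helped by residual DAP, and should be suspected in chicks. Changes caused by it, or by the two species together, would be wrongly assigned to Bacteroides alone.

Attribution therefore requires testing both inoculum and birds for the donor, which Bacteroides-specific qPCR cannot reveal. Plate the inoculum after outgrowth, aerobically, with and without DAP. Colonies only on supplemented plates point to donor, whereas colonies without DAP point to an escapee or another contaminant. If donor is found, apply an independent counterselection that the recipient tolerates, and reassess purity and insertion diversity.

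Next, even with a clean inoculum, profile caecal DNA by shotgun sequencing against germ-free, blank and donor-spiked controls. Confirm E. coli by donor markers and culture. If only Bacteroides is detected, report monocolonisation and the detection limit. Otherwise report both loads, and test whether a pure wild-type culture reproduces the key differences.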